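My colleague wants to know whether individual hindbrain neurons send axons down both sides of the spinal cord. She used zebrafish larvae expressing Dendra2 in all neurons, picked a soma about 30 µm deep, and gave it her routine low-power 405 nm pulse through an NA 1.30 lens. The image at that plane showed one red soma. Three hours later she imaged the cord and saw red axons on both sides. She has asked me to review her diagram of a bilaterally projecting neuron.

Repeat the labeling with primed conversion before assigning both axons to one neuron. Even weak 405 nm light converts cells above and below the focus, which a single plane cannot reveal. Two neurons with one axon each could produce her picture.

She can keep the same lens and needs no added optics. She should deliver 2–4 µW at 473 nm together with 1–2 mW at 635 nm, measured at the sample. Blue light primes Dendra2 and red light converts it, in a zone roughly 4–8 µm thick at depths of 20–50 µm.

Have her scan a 4–5 µm circle centered in the soma at about 2 µs per pixel for several seconds to a minute, checking with 559 nm between bouts. A faint cell needs more time, as stronger blue light bleaches it.

Success rates in tissue are not established, so every larva needs a z-stack whose side views show only one red soma. She should then allow 2–4 hours for the neurites to fill and trace both branches back to that cell.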